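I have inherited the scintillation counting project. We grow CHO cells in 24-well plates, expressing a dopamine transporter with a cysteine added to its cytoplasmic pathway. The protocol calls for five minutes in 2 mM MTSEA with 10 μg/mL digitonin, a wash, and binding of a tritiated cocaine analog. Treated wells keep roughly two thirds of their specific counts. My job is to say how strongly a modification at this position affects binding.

Any loss of counts is the product of two things, the fraction of transporters modified and the fraction of binding each modified transporter loses. I could have every transporter mildly impaired, or a third of them completely blocked. The counter cannot tell these apart. MTSEA is called permeant, but even 2 mM may deliver too little through a lightly permeabilized membrane.

My first plates will therefore cross digitonin, from zero to 40 μg/mL, with MTSEA, from 1 μM to 5 mM. I will keep the five-minute exposure and the wash. Each digitonin dose needs its own reagent-free wells for normalization, plus wells with excess unlabeled inhibitor to define nonspecific binding.

I must also inspect the raw specific counts in those reagent-free wells, since detergent could damage binding or detach cells. I will take the lowest dose beyond which inhibition stops growing, provided solid binding remains, and run the parent without the cysteine there.

Only if residual binding withstands both more digitonin and more MTSEA will I attribute it to modified transporters.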